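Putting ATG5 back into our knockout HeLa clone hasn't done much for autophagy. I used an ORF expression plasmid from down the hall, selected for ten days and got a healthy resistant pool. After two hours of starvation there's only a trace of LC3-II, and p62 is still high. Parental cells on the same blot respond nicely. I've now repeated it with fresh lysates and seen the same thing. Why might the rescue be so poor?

My best bet is that most of your resistant cells don't express ATG5. Plasmids often integrate with the resistance marker working but the ORF broken or silenced, and a few rescued cells would give just that trace of LC3-II.

Blot your existing parental, knockout and pool lysates for ATG5, keeping the whole membrane. Functional ATG5 runs mostly as the ATG12 conjugate at about 55 kDa, and free ATG5 at about 32 kDa, plus any tag.

- Little of either band points to poor expression. Use a lentiviral EF1α or PGK vector with ATG5-IRES-puro, so that resistance is tied to expression. Infect at an MOI of about 0.3 and select in 1 to 2 µg/mL puromycin, choosing another marker if the knockout is already resistant.
- Mostly free ATG5 points to the construct, my second suspect. It could be the widely shared K130R control, which cannot conjugate, a short isoform or a poorly tolerated fusion. Replace it with untagged, full-length, wild-type ATG5 (275 amino acids).
- Plenty of conjugate suggests either uneven expression across the pool or, less likely, a second defect in your clone. Try rescuing an independent knockout clone.

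Send the plasmid for whole-plasmid sequencing now, and check how the knockout was made. If it still carries Cas9 and the guide, you may need silent mutations to protect the ORF. If it already carries the same resistance marker, your selection enriched nothing.

The quickest functional test is a transient transfection with a little GFP plasmid as a marker. After 48 hours, starve for two hours in EBSS with and without 100 nM bafilomycin A1, then stain for LC3 alongside parental and empty-vector cells. Restored puncta in green cells mean that the plasmid and clone are fine. In that case, screening a dozen stable clones is a reasonable alternative to virus.

Judge the next rescue mainly by LC3-II with bafilomycin, since accumulated p62 takes longer to clear.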